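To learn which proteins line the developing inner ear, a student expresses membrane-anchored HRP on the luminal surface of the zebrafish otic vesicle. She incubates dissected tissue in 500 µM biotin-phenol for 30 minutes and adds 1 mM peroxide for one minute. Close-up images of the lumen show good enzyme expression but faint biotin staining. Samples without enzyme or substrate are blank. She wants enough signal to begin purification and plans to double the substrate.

**What should she examine before doubling it?**

She should image enzyme and biotin across the entire epithelium, including its basement membrane. Faint local staining can accompany intense matrix staining micrometres away, probably because surplus radicals saturate nearby sites and move on. Blank controls cannot exclude this, as it requires the same reagents.

**If the biotin peaks in the matrix, what should she change?**

She should use less substrate, stepping through 50, 40, 20 and 10 µM with everything else fixed, or stop the reaction at 15 seconds. For each cell, she divides background-subtracted luminal intensity by background-subtracted matrix intensity. The right condition gives a high ratio and a consistently detectable biotin peak on top of the enzyme, even if the whole image is dimmer.

**Can she reuse that condition for intact embryos or a Golgi bait?**

She must titrate again, because substrate access and available targets differ. The suggested amounts derive from limited work in fly tissue, so each zebrafish preparation needs its own imaging check before purification.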